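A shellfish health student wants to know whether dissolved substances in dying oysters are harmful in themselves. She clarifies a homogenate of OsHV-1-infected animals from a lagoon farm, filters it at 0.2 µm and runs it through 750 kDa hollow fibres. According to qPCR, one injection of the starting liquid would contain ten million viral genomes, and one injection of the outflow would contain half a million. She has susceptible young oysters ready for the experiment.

Infectious OsHV-1 can cross 750 kDa fibres despite its diameter.

**Should her twentyfold reduction prevent deaths?**

She cannot expect it to. Half a million genomes may still saturate mortality, killing about as many oysters as the starting liquid.

**Would deaths implicate dissolved substances?**

They would not, because escaped virus could explain them entirely.

**How should she pick a membrane?**

She should try 500 kDa, compare survival after injecting filtrate, starting liquid or seawater, and go tighter if infection persists. That cutoff rests on little evidence, so her own infectivity test must decide.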